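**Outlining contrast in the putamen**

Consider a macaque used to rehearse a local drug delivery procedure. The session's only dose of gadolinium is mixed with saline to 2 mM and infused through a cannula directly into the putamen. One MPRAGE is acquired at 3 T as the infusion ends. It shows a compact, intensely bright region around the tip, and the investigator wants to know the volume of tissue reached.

Most people would begin by thresholding the MPRAGE, and here that is appropriate.

A different sequence becomes useful when intravenous gadolinium seeps through an ultrasound-opened barrier. Faint enhancement must then be distinguished from both normal tissue and contrast-filled vessels, which favors blood-suppressing turbo spin echo such as T1-SPACE. Even there, success varies by laboratory, and users should verify it against gradient echo. In this example, the agent was placed directly in tissue. The signal is strong and the circulating amount is negligible, so neither difficulty applies.

Measure the mean intensity in the bright region and in the opposite putamen. Take their midpoint as a starting threshold and grow a connected region from the enhancement around the tip. Inspect its border in three planes, excluding the cannula and recording any backflow along the track separately. Multiply the number of retained voxels by the volume of one voxel. Shift the threshold modestly to gauge uncertainty, and use the same rule for later infusions. Report the result as the tracer's distribution volume, since estimating concentration would require T1 mapping.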